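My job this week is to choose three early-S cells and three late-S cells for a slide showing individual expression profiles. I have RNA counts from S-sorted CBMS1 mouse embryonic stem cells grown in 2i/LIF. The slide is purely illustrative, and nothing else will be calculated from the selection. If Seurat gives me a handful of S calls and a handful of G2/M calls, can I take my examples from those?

I need to remember how this line scores. When its DNA-confirmed S-phase cells are analyzed alone, Seurat puts most into G1, the fallback for two negative scores. That would hurt if I were counting replicating cells or filtering for a representative population. For either job I would trust the DNA. If I had to order the whole sample, I could derive markers against the replicated fraction of each cell's genome.

But I only need six illustrations. In these cells, the few S calls do mark early S, and the few G2/M calls do mark late S. Missing all the other replicating cells costs this slide nothing.

So I will run the usual quality checks and default scoring, with the gene symbols mapped to mouse. I will take three good libraries from the S calls and three from the G2/M calls. The caption will describe them as selected early-S and late-S examples, and the remaining cells will stay in the dataset. The default calls are enough, and I am making the slide from them.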